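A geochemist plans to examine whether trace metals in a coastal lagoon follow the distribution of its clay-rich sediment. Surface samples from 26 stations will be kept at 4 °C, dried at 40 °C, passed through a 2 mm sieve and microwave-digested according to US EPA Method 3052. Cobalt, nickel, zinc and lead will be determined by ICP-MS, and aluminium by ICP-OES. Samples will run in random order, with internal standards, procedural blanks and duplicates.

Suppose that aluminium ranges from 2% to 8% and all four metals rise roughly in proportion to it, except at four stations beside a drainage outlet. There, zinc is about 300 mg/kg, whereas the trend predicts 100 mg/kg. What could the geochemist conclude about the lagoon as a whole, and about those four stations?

If these results proved misleading despite clean blanks, agreeing duplicates and steady internal standards, the likeliest cause would be a reproducible recovery error or a spectral overlap, since those controls reveal neither.

Incomplete digestion is an unlikely culprit. Method 3052 uses hydrofluoric acid to dissolve silicates, including clays, and none of these metals is lost by drying at 40 °C or heating in closed vessels. Aluminium can precipitate as fluorides, but creating the anomaly this way would require losing about two thirds of it at just four stations. Cobalt, nickel and lead would then also look enriched there, and they do not.

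Interference is the other candidate. Sulfur, titanium and barium species overlap zinc isotopes, and mud near an outlet could be rich in sulfide. However, they would have to contribute the equivalent of 200 mg/kg, whereas a rough expectation for ordinary sediment measured on zinc-66 is a few mg/kg. General suppression by sea salt is largely corrected by the internal standards. A certified marine sediment would document absolute accuracy, but neither error plausibly explains this pattern.

The geochemist can conclude that, across most of the lagoon, the four metals follow the clay-rich fraction, with aluminium as its proxy. This is consistent with sediment composition controlling their distribution, although it does not prove that the baseline is pristine, because diffuse contamination also binds to clay. The four outlet stations have about threefold zinc enrichment, or roughly 200 mg/kg more than their clay content explains. That points to a local zinc input, most probably the drain, and sampling its discharge would test that attribution.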